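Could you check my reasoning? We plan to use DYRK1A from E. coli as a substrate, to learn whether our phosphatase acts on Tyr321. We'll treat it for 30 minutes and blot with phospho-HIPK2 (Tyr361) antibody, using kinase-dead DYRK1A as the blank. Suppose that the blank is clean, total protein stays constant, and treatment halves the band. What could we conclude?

You would be following one site against a blank that lacks every self-added phosphate. Such a blank can't reveal whether the antibody is adding several sites together, and a fall in a sum doesn't tell you which part fell.

Your phosphatase might therefore strip other tyrosines, spare the activation loop, and still be credited with attacking it. Although the HIPK2 epitope is similar, that antibody also recognises bacterial DYRK1A-Y321F, probably through other autophosphorylated tyrosines.

You could conclude that the enzyme reduces DYRK1A's tyrosine autophosphorylation signal. Name the antibody and say that the residue is unidentified. Don't try to recover a Tyr321 value by subtracting a Y321F lane, because the mutation can also change kinase activity. To answer your original question, compare treated and untreated samples by quantitative tandem mass spectrometry, with the phosphate localised to Tyr321.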